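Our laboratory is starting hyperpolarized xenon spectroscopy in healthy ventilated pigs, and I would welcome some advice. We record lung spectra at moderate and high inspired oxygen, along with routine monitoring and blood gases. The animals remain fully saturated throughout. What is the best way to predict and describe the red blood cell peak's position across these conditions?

Regress the peak's shift on arterial oxygen pressure measured just before each scan, using only your pigs. The human curve rises with saturation and would predict a plateau here. Porcine shifts go down instead, and they appear to go on dropping after hemoglobin fills.

Allow for roughly 0.01 ppm lost per mmHg between 180 and 390 mmHg, or about 2 ppm from 40% to 100% oxygen, with a stationary membrane peak. That estimate is tentative, so return to your starting oxygen level and confirm that the spacing between the peaks recovers.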